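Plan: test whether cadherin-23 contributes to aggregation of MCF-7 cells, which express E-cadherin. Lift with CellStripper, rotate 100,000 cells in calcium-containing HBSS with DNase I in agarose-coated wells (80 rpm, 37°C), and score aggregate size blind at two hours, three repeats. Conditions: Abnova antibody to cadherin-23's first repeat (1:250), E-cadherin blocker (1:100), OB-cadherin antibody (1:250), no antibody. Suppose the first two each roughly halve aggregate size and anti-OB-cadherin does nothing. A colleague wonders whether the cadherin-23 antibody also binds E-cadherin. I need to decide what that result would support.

Your colleague's question matters because E-cadherin blockade alone could produce this effect, and the OB-cadherin control does not test cross-reactivity. However, cadherin-23 is a distant relative of E-cadherin. Their first repeats share a fold and calcium-binding motifs, but have low sequence identity and different adhesive surfaces. To explain your result, the antibody would have to bind native E-cadherin well enough to rival a dedicated blocker. Weak cross-reactivity would not suffice, and strong cross-reactivity is unlikely. Similar halving is no evidence of a shared target, since partly blocking either of two adhesion systems could produce it.

A nonspecific effect of antibody or buffer is also possible, but the inactive OB-cadherin antibody argues against it, provided the concentrations and formulations are comparable.

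The result would support a contribution of cadherin-23, alongside E-cadherin, to MCF-7 aggregation in this assay. It would not show that the two contribute equally or act independently, or that cadherin-23 binds homophilically. You can go ahead as planned. If you later want a stronger claim, cadherin-23 knockdown should reduce aggregation and remove the antibody's additional effect.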